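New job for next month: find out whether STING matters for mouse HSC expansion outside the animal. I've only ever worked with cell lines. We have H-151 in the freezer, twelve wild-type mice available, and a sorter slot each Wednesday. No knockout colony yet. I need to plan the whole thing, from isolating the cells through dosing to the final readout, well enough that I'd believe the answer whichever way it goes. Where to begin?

Begin with two mice to practice cKit enrichment and sorting CD150+CD48− LSKs. Grow 50 per fibronectin-coated well in F-12 with ITS-X, 0.1% PVA, 10 ng/mL SCF and 100 ng/mL TPO, changing medium every two to three days from day 5. Stick with PVA, because albumin media such as SFEM raise inflammatory cytokines and can hide a need for basal interferon signaling.

Use two more mice to titrate H-151 (0.1 to 2 µM) on progenitors in PVA, choosing the lowest nontoxic dose that blocks DMXAA-induced Ifnb1.

Then run six mice separately over three Wednesdays, keeping two spare. Compare DMSO with H-151, refreshed every two days, and count EPCR+CD150+ LSKs on day 14. Sca-1 is interferon-inducible, so also gate without it. Whether the medium matters for STING is uncertain, so add SFEM wells if cells allow.

H-151 has off-target effects, so confirm either result with Sting1 Cas9 RNP editing or purchased knockouts. Claiming functional expansion takes a 16-week competitive transplant, so arrange recipients and approval now.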